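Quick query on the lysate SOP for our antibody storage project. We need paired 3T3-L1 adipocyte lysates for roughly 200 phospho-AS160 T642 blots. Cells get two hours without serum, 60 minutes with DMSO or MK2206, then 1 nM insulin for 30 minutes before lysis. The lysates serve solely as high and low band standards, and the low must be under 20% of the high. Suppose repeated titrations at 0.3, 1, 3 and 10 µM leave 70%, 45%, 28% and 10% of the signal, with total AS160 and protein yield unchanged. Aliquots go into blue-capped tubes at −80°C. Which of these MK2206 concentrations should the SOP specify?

The low standard must retain less than 20% of the high signal. Residuals of 70%, 45% and 28% all miss that limit, whereas 10% clears it with a twofold margin. Because the titrations were repeated, there is little reason to suspect a lucky blot or to hope that 3 µM would pass next time.

The obvious objection to 10 µM MK2206 is that it may affect targets besides Akt. That would matter if the lysates were being used to attribute T642 phosphorylation to a particular kinase. Here they only supply strong and weak bands for comparing stored antibodies, and the route by which the phosphate is lost does not alter that function.

Toxicity or loss of the protein could make the pair poorly matched, but total AS160 and protein yield are unchanged, and exposure lasts only about 90 minutes. Nor does the modest insulin dose need raising, since the required contrast has already been measured under these conditions. Frozen aliquots at −80°C are ordinary practice for a series of this size, and cap colour has no bearing on their performance.

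Specify 10 µM MK2206. It is the only tested concentration that meets your limit, and I am confident it is appropriate for these band standards.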